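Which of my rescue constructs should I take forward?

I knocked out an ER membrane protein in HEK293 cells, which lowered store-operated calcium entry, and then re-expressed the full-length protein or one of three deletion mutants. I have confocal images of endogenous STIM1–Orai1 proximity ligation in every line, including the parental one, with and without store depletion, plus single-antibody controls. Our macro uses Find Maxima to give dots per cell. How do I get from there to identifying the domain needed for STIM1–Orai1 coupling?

First establish which measurement captures the parental response, because every rescue call depends on it. Store depletion can increase spot size or number. If your spots mainly enlarge, Find Maxima could make a working construct look inactive. Whether counts rise varies between labs, and the reason is untested, so check your own system. The image settings below are sensible defaults rather than validated requirements.

1. Compare samples processed together with identical amplification times, since amplification affects spot size.
2. Use unsaturated images with several pixels across the smallest spot. Keep plane selection or projection consistent, remembering that projections can merge spots at different depths.
3. Draw cell boundaries without using the ligation channel, and subtract background.
4. Choose a single threshold per experiment from the single-antibody controls, making sure it retains resting spots. Automatic thresholds for each image would distort area.
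5. Run Analyze Particles within each cell, with a minimum size to reject noise. Avoid watershed, circularity filtering and a tight upper size limit, which would break up or remove enlarged spots.
6. Export count, total positive area and integrated intensity. Calculate mean spot area in µm² as total area divided by count. It is undefined for cells without spots.
7. Make the key decision using parental cells alone. Compare count, area and intensity between depleted and resting cells, and commit to the measure that separates them most reproducibly. Estimate the expected effect from these controls too.
8. Calculate the depletion response within each line, then compare responses between lines across independent experiments.
9. Check that area and intensity agree and that modest threshold changes leave the conclusion intact.

A domain is a good candidate if the knockout loses the response, the full-length protein restores it, and a comparably expressed mutant lacking that domain does not. Confirm that calcium entry follows the same pattern. Report area as a relative index of proximity, since it does not give a number of complexes.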